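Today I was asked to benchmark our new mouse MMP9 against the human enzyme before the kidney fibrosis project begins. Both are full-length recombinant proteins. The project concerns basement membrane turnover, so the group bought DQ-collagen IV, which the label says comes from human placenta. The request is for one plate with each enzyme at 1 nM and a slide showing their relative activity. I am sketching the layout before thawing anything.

That plate alone cannot give the comparison they want. I expect human MMP9 to produce a steady rise on human collagen IV and mouse MMP9 to track the blank, even if it is perfectly active. A ratio of those slopes would make the new enzyme look useless. I need a substrate that both can cut, so I will add porcine DQ-gelatin.

First, I will write the species of each enzyme and substrate on the plate map and treat all four pairings as separate assays, with no-enzyme blanks for each substrate.

Tonight I will activate both proteins with APMA at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM calcium chloride, and 0.05% Brij-35.

Tomorrow the gelatin goes first, at 25 µg/ml for 30 minutes. I will build dilution series around 0.25 nM human and 1 nM mouse enzyme, which are only starting points. Where initial rates scale with concentration, I will take (sample slope − blank slope) / enzyme concentration. Those values go on the slide, labeled as gelatin activity.

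Then I will run the requested collagen wells with 1 nM enzyme and 25 µg/ml substrate for three hours at 37°C, exciting at 495 nm and reading at 515 nm. This is worth doing because the mouse negative is poorly documented and has no stated detection limit.

If the mouse trace is flat, two controls will interpret it. Human enzyme cutting the same collagen lot clears the substrate, and mouse enzyme cutting gelatin clears the preparation, leaving the pairing as the explanation. Failure on gelatin too would send me back to activation or protein quality.

Any later mouse inhibitor work belongs on gelatin or peptide, since percent inhibition requires cleavage to begin with. I will also keep the slide's claim narrow. These wells cannot tell us about mouse collagen IV, higher enzyme concentrations, or basement membranes in a living kidney.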